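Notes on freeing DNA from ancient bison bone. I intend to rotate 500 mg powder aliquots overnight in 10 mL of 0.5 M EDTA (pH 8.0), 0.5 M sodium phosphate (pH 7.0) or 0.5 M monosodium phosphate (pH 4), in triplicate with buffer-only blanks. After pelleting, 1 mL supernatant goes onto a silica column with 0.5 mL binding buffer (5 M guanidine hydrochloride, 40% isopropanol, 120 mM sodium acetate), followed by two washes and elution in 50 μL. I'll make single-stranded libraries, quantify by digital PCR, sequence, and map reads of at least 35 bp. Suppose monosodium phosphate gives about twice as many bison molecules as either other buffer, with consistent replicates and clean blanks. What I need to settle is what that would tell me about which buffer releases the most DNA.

The binding ratio stands out: only half a volume of binding buffer is added per volume of extract. The mixture contains roughly 1.7 M guanidine, 13% isopropanol and 40 mM acetate, against about 330 mM EDTA or phosphate. The extraction buffer therefore largely sets the pH on the column. Silica binds DNA much better under acidic conditions, especially with so little chaotrope and alcohol, so the monosodium phosphate extract is favoured over those at pH 7 and 8.

Would the losses reach fragments I actually count? Very probably, since much ancient DNA lies just above my 35 bp cutoff and binds poorly under these weak conditions. That could readily produce a twofold difference. Consistent replicates and clean blanks cannot exclude it.

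The result would show that monosodium phosphate yields the most DNA through this particular purification, but would leave open which buffer releases the most. I will use about ten volumes of binding buffer, bring all mixtures to the same pH, and spike each supernatant with known short DNA fragments so that yields can be corrected for recovery.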